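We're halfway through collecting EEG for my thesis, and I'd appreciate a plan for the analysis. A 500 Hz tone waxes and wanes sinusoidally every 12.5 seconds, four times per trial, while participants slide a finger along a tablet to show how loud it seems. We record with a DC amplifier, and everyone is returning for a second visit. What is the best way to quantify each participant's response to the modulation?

Use that second visit to present identical tones with and without rating. The tablet task can generate peaks at 0.16 and 0.24 Hz with little change at your 0.08 Hz fundamental, so the usual sum over harmonics could credit the task to hearing.

1. Keep any high-pass cutoff at or below 0.02 Hz.
2. Strip out brief evoked responses in both conditions, since their repetition resembles an oscillation. Smooth trial x with a 0.5-second moving mean to get y. Give y a 2-second median filter and then a Gaussian (1-second full width at half maximum) to get z. Retain x − y + z.
3. Transform each 50-second trial and average log power around Cz, using an average reference. Your measure is the 0.08 Hz value minus the mean of 0.06 and 0.10 Hz.
4. Compare conditions frequency by frequency. Use a harmonic only if it remains without rating, taking its value from those runs.
5. Check that scores are positive across participants and that coherence, |mean(exp(iφ))| over trial phases φ, exceeds chance.

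Your cleaned fundamental may well fail. If so, say that, and don't substitute harmonics.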